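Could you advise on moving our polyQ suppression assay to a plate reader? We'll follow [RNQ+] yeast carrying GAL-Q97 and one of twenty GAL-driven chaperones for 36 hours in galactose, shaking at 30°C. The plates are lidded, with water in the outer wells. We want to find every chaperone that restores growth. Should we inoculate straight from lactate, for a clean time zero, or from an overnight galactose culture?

Evaporation is what most people would ask about, but your lids and water border should keep it small.

Consider instead that one switch turns on both the problem and its intended cure. Any cure that needs longer than the problem does will reach very few cells in time. Strongly expressed Q97 aggregates in about half of expressing cells by four hours, so a slow chaperone may protect only a small minority. Optical density averages over the whole well, and that minority could stay below detection for your entire run. You would discard a working suppressor.

On agar, this is a known difficulty. Cells taken directly from lactate can yield mere scattered colonies even with Hsp104, whereas an overnight galactose preculture gives even rescue and leaves controls inhibited. The likely reason is gradual loss of Rnq1 seeds, followed by outgrowth of protected cells. That evidence is qualitative, and its extension to growth curves is my suspicion.

I would take your second route, after piloting both with fresh Hsp104 and empty-vector transformants. Shift part of each lactate culture to selective 2% galactose overnight, then start all wells at equal density. If I'm right, preinduced Hsp104 should separate clearly from vector, while directly inoculated Hsp104 should rise late or not at all. Also spot the lactate cultures on galactose agar and count isolated colonies. Those that recur with a chaperone but not with vector count in its favour.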